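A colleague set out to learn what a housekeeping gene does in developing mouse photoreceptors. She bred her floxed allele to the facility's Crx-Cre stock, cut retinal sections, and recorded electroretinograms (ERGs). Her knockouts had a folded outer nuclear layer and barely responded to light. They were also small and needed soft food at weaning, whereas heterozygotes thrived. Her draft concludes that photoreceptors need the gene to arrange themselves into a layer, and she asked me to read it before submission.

I told her that the conclusion depends on which Crx-Cre the facility keeps. The 12-kb promoter line also acts in the retinal pigment epithelium (RPE) and parts of the brain. Losing an essential gene with that driver can bring whorls, stunting, misaligned teeth, and early death, so her small pups are a warning. Thriving heterozygotes offer no reassurance, since one working allele can hide stray deletion. Nor do the ERGs, which can collapse with either driver.

I recommended repeating the experiment as follows.

1. Identify the current construct, and obtain the 219-kb bacterial artificial chromosome line, BAC-Crx-Cre, with its identity confirmed by the supplier. This change matters most, because that line has no detectable RPE activity.
2. Breed it to a tdTomato reporter. Look for labeled photoreceptors and unlabeled RPE, and check bipolar cells, which also express Crx.
3. Mate Cre-positive flox/+ animals with flox/flox partners. If the loci are unlinked, expect one quarter knockouts and one quarter Cre-negative flox/flox controls.
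4. Demonstrate protein loss on stained sections, since the inner retina can mask it on a whole-retina blot.
5. On postnatal day 9, score layering by histology and inspect basal bodies, connecting cilia, and nascent discs by electron microscopy.
6. Take ERGs around day 15 and more sections around day 17. By four weeks, a flat trace might only mean that the cells have died.

If layering and growth are now normal but outer segments are missing, her paper should be about outer segment formation. If folds or runting persist, she should search for deletion outside the neural retina before interpreting them. I also cautioned her against declaring the RPE responsible. Support for that explanation is slim, and Cre timing or efficiency could contribute. An RPE-only deletion would test it.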